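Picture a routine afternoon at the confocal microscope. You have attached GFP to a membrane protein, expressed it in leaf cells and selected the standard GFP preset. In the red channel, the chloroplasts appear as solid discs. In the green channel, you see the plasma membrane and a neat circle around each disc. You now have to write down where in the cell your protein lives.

For now, write only "plasma membrane." Chloroplasts give off some green light of their own, and it can form a circle, so neither that shape nor chlorophyll's red emission peak proves you have GFP. Ask how quickly the light decays. Take a green-channel lifetime image and compare the circle with the plasma membrane and the organelle's interior. Expect roughly 2–3 ns for GFP and usually less for autofluorescence. Spectral unmixing against GFP and unlabeled chloroplasts is the alternative. The envelope becomes a candidate once either measurement finds GFP in the circle.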